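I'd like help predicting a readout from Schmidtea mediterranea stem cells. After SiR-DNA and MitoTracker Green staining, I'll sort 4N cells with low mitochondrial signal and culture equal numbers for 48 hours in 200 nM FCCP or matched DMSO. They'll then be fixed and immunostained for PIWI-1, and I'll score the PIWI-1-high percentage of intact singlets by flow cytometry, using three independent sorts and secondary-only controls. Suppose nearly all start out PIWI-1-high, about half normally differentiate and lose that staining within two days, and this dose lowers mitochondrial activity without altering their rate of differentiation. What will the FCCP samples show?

Your readout is the fraction of surviving, intact cells whose antibody signal exceeds a threshold. It can change because cells lose PIWI-1, because one class of cell drops out of the sample, or because something else adds fluorescence. With differentiation unchanged, the first process runs equally in both arms, so only the other two could separate them.

Selective survival deserves a thought, since differentiating cells may rely more on mitochondria and FCCP could remove them before you count. Starting from 50 high and 50 low cells, it would have to kill about a third of the low cells while sparing all the high ones to give 60%, and half of them to give 67%. That is substantial, strongly selective killing. A 200 nM dose is modest, particularly in medium containing serum or albumin, and reduced mitochondrial activity does not by itself imply death. Nothing you describe points to losses on that scale, and equal losses from both classes would leave the percentage alone. Recording absolute cell recovery at harvest would reveal a loss that large.

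Leftover sorting dye could also add signal if it overlaps your secondary antibody. However, both arms are stained before treatment and then undergo two days of culture, fixation and washing. The residue would have to differ enough between them to carry low cells across the high threshold, which is unlikely and would show in secondary-only samples from each arm.

I would expect the FCCP samples to be about 50% PIWI-1-high at 48 hours, down from nearly 100% and essentially the same as DMSO. Mitochondrial activity will be lower, but the cells will lose PIWI-1 at their usual rate, so you should see no meaningful retention of the high population.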